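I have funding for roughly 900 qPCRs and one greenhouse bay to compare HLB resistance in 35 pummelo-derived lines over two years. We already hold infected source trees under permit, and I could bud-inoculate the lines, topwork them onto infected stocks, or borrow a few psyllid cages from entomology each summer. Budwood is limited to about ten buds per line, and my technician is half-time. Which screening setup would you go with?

I'd topwork onto infected stocks, since one graft gives both propagation and continuous challenge. Per line, put seven buds on separate qPCR-confirmed stocks and three on clean ones for comparison and backup. Add 15 infected stocks budded with sweet orange, and randomise in blocks.

Allow about 300 reactions for screening stocks, 260 for scion midribs at twelve months, and 150 for retesting the best lines at eighteen, leaving 190 for controls and repeats. Duplex CLas with COX. Inoculate spare stocks now, since infection takes roughly six months, and bud only vigorous ones. Score on leaves, since even resistant stems may carry CLas DNA from the stock. Finish by cutting finalists and controls to 5 cm above the union and testing new leaves after 30 days.

If stocks are weak or the budwood is irreplaceable, establish the lines on clean stocks and bud-inoculate later, accepting more escapes. Save psyllids for finalists, if your permit covers them, since they test natural transmission but take much more labour.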